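An agar overlay is intended to identify which bacterial colonies make antimicrobials. Molten agar carrying test bacteria is poured over the places where they grew. Some peptides give distant streaks of inhibition, probably because pouring drags them along, and an inactive neighbour may get the credit. The act of testing can rearrange a poorly secured specimen.

Worked case.

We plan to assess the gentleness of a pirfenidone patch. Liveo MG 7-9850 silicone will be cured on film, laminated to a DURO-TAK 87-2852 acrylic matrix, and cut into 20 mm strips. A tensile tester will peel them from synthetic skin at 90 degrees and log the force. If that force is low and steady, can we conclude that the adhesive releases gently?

This test also acts on a lightly attached layer, and when such a layer shifts, the reading describes something unintended. The tester supplies the disturbance, as the pour did, and the silicone is the material at risk of ending up elsewhere. With these materials, the laminated bond is poor. A low force could therefore record acrylic leaving silicone while the silicone remains on the skin, and a patch that falls apart would be declared gentle.

Cure the silicone on the matrix itself, where the liquid probably wets and anchors before crosslinking. Dry the acrylic to below 1% solvent, starting with an hour at 80 °C. Cool it, coat at 15–20 mg/cm², since 10 leaves little margin, and cure for 20 minutes at 80 °C. Accept a peel force only after confirming that the synthetic skin is free of silicone.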